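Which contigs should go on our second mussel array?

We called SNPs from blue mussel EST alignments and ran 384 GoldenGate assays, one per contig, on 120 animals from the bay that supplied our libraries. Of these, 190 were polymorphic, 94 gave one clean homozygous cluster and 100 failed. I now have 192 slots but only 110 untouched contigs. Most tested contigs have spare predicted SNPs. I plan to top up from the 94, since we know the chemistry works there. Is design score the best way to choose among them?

Top up from the 100 failures first. An assay usually fails for a local reason, probably an intron or variant beneath an oligo, and moving along the contig can escape it. A clean monomorphic cluster suggests that the prediction came from faulty reads or a rare haplotype. Those same reads may support your spare SNPs, and a design score cannot detect that.

Compare options by yield, which is assay success multiplied by the polymorphic fraction of working assays. Yours was about one half. Expect roughly that again from untouched or failed contigs, but only about one third from monomorphic ones.

Set aside likely paralogues, with heterozygosity above about 0.9. Then give untouched and failed contigs equal priority, keeping clear of the failed oligo sites. Favour SNPs with at least three minor-allele reads, although this untested cutoff favours common alleles. Use the 94 only for leftover slots.

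The evidence for these proportions is limited, so calculate both rates for each group after your run, with binomial confidence intervals.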